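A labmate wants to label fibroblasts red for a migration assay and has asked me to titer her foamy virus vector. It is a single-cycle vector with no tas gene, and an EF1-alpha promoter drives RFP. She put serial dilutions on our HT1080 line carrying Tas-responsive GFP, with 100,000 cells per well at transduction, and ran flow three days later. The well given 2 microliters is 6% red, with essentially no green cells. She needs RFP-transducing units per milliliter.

Does the empty green channel affect my answer? Overlap matters when a virus must start its own Tas expression and someone wants to count active infections. A constitutive marker then includes silent or defective genomes, and red cells can greatly outnumber green ones. This vector has no tas gene, so there is no activation step to fail and no reason for GFP to appear. Red fluorescence is itself the outcome she needs. I can calculate an ordinary marker titer.

1. I will gate live single cells and set the RFP boundary with the untransduced well, subtracting any background.

2. I will choose dilutions giving roughly 1% to 20% red cells. Above that range, cells that received several particles increasingly cause an undercount. Far below it, background and counting noise become troublesome.

3. I will check that each file holds enough red events. At 6%, a file of 10,000 cells contains about 600, giving a relative counting error near 4%. There is no need to enlarge the files to find double positives.

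4. I will multiply the cell number at transduction by the red fraction and divide by the volume of stock in milliliters. For this well, 100,000 × 0.06/0.002 gives three million transducing units per milliliter.

5. I will repeat the calculation for the other usable dilutions, confirm that the red fraction scales approximately with volume, and average the estimates.

6. I will label the result with the cell line and harvest day, since her fibroblasts may be transduced with a different efficiency. A small dose series on those cells will settle her working volume.

Provided the neighboring dilutions agree, I will tell her that the stock contains about three million RFP-transducing units per milliliter on HT1080 cells, with no adjustment for GFP.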